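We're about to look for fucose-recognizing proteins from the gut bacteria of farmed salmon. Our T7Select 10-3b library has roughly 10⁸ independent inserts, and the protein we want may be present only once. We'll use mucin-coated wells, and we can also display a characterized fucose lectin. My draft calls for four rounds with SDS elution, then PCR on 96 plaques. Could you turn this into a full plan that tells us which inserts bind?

The numbers that stand out are one clone in 10⁸ and only 96 plaques after four rounds. On mucin, a fucose-binding T7 clone starting that low needs six or more rounds to reach about 10%. Even a steady 15-fold gain each round puts it at just one in 2,000 after four, giving your plate about a 5% chance of containing it. You could easily give up on a good selection.

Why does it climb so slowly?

The cause is unknown. It happens despite multivalent display and sugar elution. The figure comes from one lectin competing with insertless phage on one ligand, and the gain need not be equal in every round. Rates for other binders aren't established, which is why you should time your own protocol.

Begin with your characterized lectin. Dilute that phage into insertless phage at a range of ratios reaching one in 10⁸. Pan the mixtures using the conditions below, do plaque PCR every round, and write down when it hits about 10%. If you never see it, go over coating, washing and elution before spending any library.

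For the screen, put in about 3,000 copies per clone, or roughly 3 × 10¹¹ phage. Let round one bind overnight at 4°C, and give later rounds two hours at 37°C, adding 100 rpm shaking from round six. Block with 3% BSA for two rounds, then 5% skim milk for two, and keep alternating. Do six washes with Tween in the buffer and three without. Replace the SDS with 100 mM fucose for an hour at 37°C, since it enriches a fucose lectin better than 1% SDS does. Amplify each eluate for the next round.

Watch for repeated band sizes and sequence those inserts. Then purify the proteins and test them, because some won't bind, and release by fucose doesn't establish fucose specificity.

Your salmon clones may trail even a fast control. Commit to eight rounds whatever the early plaques show, and go beyond eight if the control does.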